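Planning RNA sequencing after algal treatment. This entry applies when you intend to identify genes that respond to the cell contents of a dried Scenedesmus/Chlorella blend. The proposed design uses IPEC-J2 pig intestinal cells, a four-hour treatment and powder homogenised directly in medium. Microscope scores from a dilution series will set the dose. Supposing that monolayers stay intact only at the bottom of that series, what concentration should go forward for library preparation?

The powder is going into the homogeniser unwashed, and that can decide the sequencing dose. For IPEC-J2 exposures of eight hours or less, washing a Scenedesmus/Chlorella mix first permits about ten to a thousand times as much extract, and the washed extract still alters gene expression. Settling for the lowest dilution risks paying to sequence cells that received too little to respond.

1. **Divide one suspension.** Make it 10% w/v in isotonic medium. Use the lot intended for sequencing, because the benefit may vary between lots.
2. **Wash one half before breakage.** Pellet and wash twice with medium at low speed, collect the washes and refill to the original volume. This keeps nominal doses comparable.
3. **Extract the halves alike.** Bead-beat at 4°C, confirm disruption by microscope, spin for 10 minutes at 200 × g and store aliquoted supernatants at −70°C. Unequal breakage would confuse the comparison.
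4. **Find both limits.** On a single plate, apply extracts, washes and a medium control for four hours. Use tenfold dilutions from 1% to 0.0001% powder equivalent, then intermediate doses, scoring rounded and detached cells. Harmful washes demonstrate removal of something toxic.
5. **Account for losses.** Equal limits mean washing is unnecessary. Otherwise, compare medium-blanked pigment or protein. A benefit that disappears at equal content only reflects a thinner extract.
6. **Verify the response you need.** If the benefit holds, test a few genes from your pathway of interest by qPCR. Washing could discard their inducer even while other genes respond.
7. **Set the sequencing dose.** Choose washed extract if it passes these checks, and document both limits. Treat at half the selected extract's limit so that injury is less likely to dominate the gene list, and harvest RNA from monolayers confirmed to be healthy.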